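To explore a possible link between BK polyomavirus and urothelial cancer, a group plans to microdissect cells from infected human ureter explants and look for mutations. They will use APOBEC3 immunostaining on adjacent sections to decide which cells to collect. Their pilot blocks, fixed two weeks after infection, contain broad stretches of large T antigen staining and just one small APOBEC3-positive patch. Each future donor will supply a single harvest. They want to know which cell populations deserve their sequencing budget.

The choice of cells depends on the staining map, so begin with how that map is produced.

A section records only what has happened by the moment of fixation. In resting urothelium, infected cells first accumulate viral proteins. Considerably later, they develop lytic changes and are extruded, and APOBEC3 becomes detectable around them. Late interferon signalling probably contributes the APOBEC3A component, although it does not appear to explain APOBEC3B.

It follows that the amount of staining depends on how many foci have reached extrusion. At two weeks there may be almost none, however abundant the viral antigen. Choosing cells from the pilot blocks would therefore overlook most of the population that eventually responds. The procedure follows from this reasoning.

1. Because the response is late, fix new infected explants and matched mocks at about day 21, when extrusion is active and many infected cells remain. Spare pieces can provide a day 14 comparison.
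2. Because that date has only modest qualitative support and donors differ, verify inclusions, dissolving nuclei and departing VP1-positive cells in each block. If antigen is present without extrusion or APOBEC3, go later next time, as long as mocks stay healthy. If the epithelium is mostly destroyed, go earlier.
3. Because the response is focal, map several levels, labelling APOBEC3 together with a viral protein. Trust a blank map only if late foci are present and a positive control works.
4. Because most responding cells lack viral proteins, score infected, adjacent antigen-negative and distant cells separately against mock.
5. Because an APOBEC3A/B/G antibody recognises several enzymes, also use one specific for APOBEC3A. Staining confined to the broad antibody points tentatively to APOBEC3B.

The group should then prioritise the neighbours of extrusion sites, collecting infected, distant and mock cells separately for comparison. Staining only identifies candidates. Whether those cells carry mutations, and whether they are truly free of virus, requires molecular testing.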